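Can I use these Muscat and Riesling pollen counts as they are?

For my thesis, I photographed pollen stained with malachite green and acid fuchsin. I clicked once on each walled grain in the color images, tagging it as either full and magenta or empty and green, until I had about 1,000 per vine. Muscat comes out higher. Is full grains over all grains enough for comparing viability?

Yes. Inflated scores become a concern when software counts particles by channel, because small stained blobs beside viable grains can enter the green (viable) count while missing the red (total) count. That calls for a larger minimum area in green.

You identified each walled grain yourself, however, so blobs received no clicks, and every viable grain is also in your total. No size filter is needed. Calculate 100 × full / (full + empty) for each vine and compare cultivars using vines as replicates. Just avoid describing the result as germination.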